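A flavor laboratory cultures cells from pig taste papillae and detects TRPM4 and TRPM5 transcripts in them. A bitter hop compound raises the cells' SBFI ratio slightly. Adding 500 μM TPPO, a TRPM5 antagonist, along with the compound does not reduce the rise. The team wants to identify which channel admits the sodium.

**Why is it too early to reject TRPM5?**

The antagonist might add its own signal. In HGT-1 gastric cells, this dose rivals 3 mM caffeine and roughly doubles the response when combined with it, although TRPM5 knockdown removes most of caffeine's effect. Whether pig cells behave similarly is unknown, so the team should titrate TPPO alone against vehicle.

**What should the main test be?**

They should silence each channel separately, with mock and non-targeting controls and qPCR verification. Other drugs bring difficulties too, because nicotine can lower resting sodium and 9-phenanthrol shares SBFI's spectral range. Every group gets vehicle and hop compound, in six wells each, across at least four independent experiments.

**How should they judge the outcome?**

Using 340/380 ratios at 30 minutes, they calculate each response as R(compound)/R(vehicle) − 1. The fraction lost is 1 − response(silenced)/response(control). A repeatable loss implicates that channel, provided the original rise disappears in sodium-free buffer.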